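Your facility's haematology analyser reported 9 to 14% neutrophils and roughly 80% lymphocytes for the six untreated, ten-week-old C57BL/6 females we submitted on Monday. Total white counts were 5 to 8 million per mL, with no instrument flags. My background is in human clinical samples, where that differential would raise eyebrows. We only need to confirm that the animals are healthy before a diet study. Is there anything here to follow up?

No, those results are normal for ten-week-old C57BL/6 females. Mouse blood is dominated by lymphocytes, typically around 70 to 90%, with neutrophils at roughly 5 to 20%, and young females tend to have fewer neutrophils than males. Your total counts, equivalent to 5 to 8 × 10⁹/L, are also as expected. The absolute neutrophil counts work out at about 0.5 to 1.1 × 10⁹/L, which would be neutropenia in a patient but is ordinary in these mice.

With six consistent results and no flags, there is no need for smears or a repeat bleed. Provided their weight, coat and behaviour are normal, go ahead with the diet study.

Keep these values as your baseline, and take any later samples from the same site at the same time of day, since both can shift mouse white counts enough to look like a diet effect.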